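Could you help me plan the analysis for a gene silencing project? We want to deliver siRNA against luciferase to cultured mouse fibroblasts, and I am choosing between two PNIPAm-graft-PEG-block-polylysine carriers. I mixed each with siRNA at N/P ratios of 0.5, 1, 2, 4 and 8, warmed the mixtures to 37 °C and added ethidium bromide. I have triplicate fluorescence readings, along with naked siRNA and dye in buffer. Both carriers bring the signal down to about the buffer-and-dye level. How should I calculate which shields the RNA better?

Most people would subtract the dye-in-buffer reading from everything and conclude that both carriers shield completely. That assumes the carriers leave the dye unaffected. Copolymers of this type can dim ethidium by roughly 25% without any nucleic acid, so fluorescence from exposed RNA could be filling the gap between a lowered background and your control. If your two carriers quench unequally, even their ranking could be wrong. Tight triplicates would give no warning.

I would rerun the experiment with ten extra conditions, one for each carrier at each concentration, leaving out only the siRNA. This is the change that matters most. Keep the dye, buffer, incubation time and warming identical.

On a single plate, measure those blanks (P), the complexes (S), naked siRNA with dye (D) and dye alone (B). Work out q = 1 − P/B for all ten blanks to see what fraction of the background each has lost. Please don't borrow the 25%, which rests on thin evidence and may not hold in your buffer. If every q is indistinguishable from zero, your original blank will do.

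Next, convert each sample to 100 × (S − P)/(D − B), using its own P. Naked siRNA keeps B as its background because no carrier is present. The simpler calculation would fall short by 100 × qB/(D − B) percentage points, which is serious when you are comparing small residual signals.

Plot the corrected values against N/P and look for a plateau. Any raw reading below dye alone hints at quenching, although quenching can occur without one. A carrier that quenches may still shield very well.

Call the result relative dye accessibility and treat it as approximate, since RNA-bound carrier may quench differently and intercalated dye may be affected too. Verify binding with a retardation gel, and use light scattering to judge compactness. Until the repeat is done, quote only provisional ranges.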